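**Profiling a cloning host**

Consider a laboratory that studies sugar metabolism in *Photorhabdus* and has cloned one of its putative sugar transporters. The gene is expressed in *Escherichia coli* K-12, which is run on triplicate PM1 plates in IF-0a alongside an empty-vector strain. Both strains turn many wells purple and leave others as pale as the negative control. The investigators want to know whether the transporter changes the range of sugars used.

Pale wells would be suspect if the plates held *Photorhabdus* cells, which IF-0a reportedly inhibits and which are better assayed in supplemented ammonium-free M9. Here only the gene comes from that genus. The respiring cells are *E. coli*, for which IF-0a is the established fluid, so the plates can be read normally. Subtract each plate's negative control, call a sugar positive when all replicates rise clearly above background, and compare the two strains well by well. A reproducible gain identifies a candidate substrate for a direct uptake assay.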